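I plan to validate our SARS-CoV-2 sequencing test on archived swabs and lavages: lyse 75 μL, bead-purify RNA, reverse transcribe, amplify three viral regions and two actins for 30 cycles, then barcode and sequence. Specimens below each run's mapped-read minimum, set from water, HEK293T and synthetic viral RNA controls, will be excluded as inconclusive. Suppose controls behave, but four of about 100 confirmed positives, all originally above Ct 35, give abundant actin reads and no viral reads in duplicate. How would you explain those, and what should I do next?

Those are most likely false negatives at your detection limit, and I'd repeat the reference RT-qPCR on the same archived material next. Above Ct 35, a 75 μL aliquot may deliver only a few viral copies after purification and reverse transcription, and storage can reduce that further. Could the preparations have failed? Abundant actin argues against that, although it can't guarantee that scarce viral RNA survived. Primer mismatches seem unlikely to knock out all three regions only in weak specimens.

Since they clear your read minimum, keep them as misses and report about 96% positive agreement, broken down by Ct. Then establish the detection limit with replicate dilutions in negative specimen matrix.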